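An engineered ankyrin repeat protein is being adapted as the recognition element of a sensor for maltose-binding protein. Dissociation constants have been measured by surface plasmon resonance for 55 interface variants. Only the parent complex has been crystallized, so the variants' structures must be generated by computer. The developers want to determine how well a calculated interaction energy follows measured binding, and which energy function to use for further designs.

Let variant i have true binding free energy Gᵢ. Experiment supplies RT ln Kd, which is Gᵢ plus measurement error. The calculation takes two stages: a builder B produces coordinates, and a function F scores them. For model j, write

Sᵢⱼ = aGᵢ + c + bᵢ + eᵢⱼ.

Here c is an offset, bᵢ is the error shared by all models of that variant, and eᵢⱼ is scatter between models. These terms and the slope a depend on both B and F. Assuming independent errors, the mean of n models correlates with G as

r = a·SD(G) / √[a²Var(G) + Var(b) + Var(e)/n].

Increasing n removes only the last term. Local minimization and fixed-backbone repair need not remove b, even with a close template. Thus a low r from one builder cannot be attributed to F alone. If Var(b) dominates, halving the spread of b nearly doubles r with the function unchanged. The procedure follows.

1. To expose b, vary the builder. Generate about 20 models of each variant and the parent with Rosetta and at least one alternative, holding template and subsequent minimization fixed.
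2. To reduce e, average over models for each of several fast functions, retaining their own preparation. Correlate the means with RT ln Kd.
3. To see whether Var(e)/n still matters, plot r against n, bootstrap the models, and add more until it flattens. Compare diversity by pairwise heavy-atom RMSD, since narrow sampling is a possible, unproven source of b.
4. Because c can differ between binding partners, analyze any additional partner separately before pooling.
5. Because measurements also err, estimate the practical limit by repeatedly correlating two copies of them, each with Gaussian experimental error added.
6. Because r belongs to (B, F), select that pair, bootstrapping over variants and confirming on held-out ones.

The algebra does not say which builder wins. Practical evidence is sparse and comes from antibodies, so step 6 must decide for this scaffold. Variants that reorient may require docking, and the remaining error calls for testing many diverse designs.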